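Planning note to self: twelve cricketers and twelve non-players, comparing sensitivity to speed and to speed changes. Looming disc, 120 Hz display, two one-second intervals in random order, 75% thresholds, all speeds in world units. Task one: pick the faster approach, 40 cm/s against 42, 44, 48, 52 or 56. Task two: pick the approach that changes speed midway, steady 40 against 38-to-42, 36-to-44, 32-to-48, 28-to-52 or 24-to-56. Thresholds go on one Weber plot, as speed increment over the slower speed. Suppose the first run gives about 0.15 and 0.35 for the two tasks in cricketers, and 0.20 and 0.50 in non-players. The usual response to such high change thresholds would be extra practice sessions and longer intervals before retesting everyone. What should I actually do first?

Let's first ask whether the change thresholds show that anyone is struggling. Our task two levels span about 0.11 to 1.33 on the planned scale, so 0.35 and 0.50 are well bracketed. A 120 Hz display gives 60 frames per half, making coarse rendering an unlikely limit. Inexperience is possible, but nothing here shows that performance is still improving.

What could an observer use to answer? In task one, every approach lasts a second, so the faster disc also travels farther. At threshold it covers 46 or 48 cm against 40, and from a common start it ends up larger. Someone could succeed without judging speed at all. In task two, every pair averages 40 cm/s, so total travel and final size match the standard. That shortcut disappears, and the observer must detect a change in an image whose expansion accelerates even at steady world speed. The gap could therefore reflect artificially good task one thresholds, and the cricketers' advantage there could partly be size judgment. Practice and longer intervals would leave this asymmetry intact.

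Our axis matters too. A change threshold of 0.35 means roughly 34 to 46, and 0.50 means 32 to 48. Those final speeds are 15% and 20% above 40, just our task one thresholds. Observers comparing only the final speeds of the two intervals could thus produce much the same gap with no special difficulty in seeing change. The agreement does not prove they do, so we have two live explanations, and neither calls for training. Making size and distance unreliable helps separate them, since task one thresholds should rise if people were leaning on those cues.

I am confident that the planned plot cannot establish poorer change sensitivity, though unsure which strategy people use. We should first rerun task one in a few people from each group, interleaving the original trials with trials whose duration and starting distance vary randomly. Alongside that, we should replot the existing change thresholds as departures from 40 cm/s.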